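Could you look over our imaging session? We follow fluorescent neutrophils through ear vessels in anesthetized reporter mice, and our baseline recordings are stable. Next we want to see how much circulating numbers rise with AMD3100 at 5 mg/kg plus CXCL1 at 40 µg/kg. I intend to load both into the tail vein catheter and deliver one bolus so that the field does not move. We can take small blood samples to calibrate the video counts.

Build a 20-minute gap into the recording. A shared bolus at those doses can be rapidly fatal even in normal mice, and a catheter delivers the same simultaneous exposure as a needle.

1. Record a baseline and take a blood sample.
2. Deliver AMD3100 and flush the catheter, so that residual drug is not pushed in with the next injection.
3. Wait 20 minutes, then deliver CXCL1 and mark time zero. This order and spacing have been tolerated. Match the timing with vehicle in control and single-drug animals.
4. Sample at one, two and three hours, dividing each absolute count by that mouse's starting count. Set up acquisition for a roughly additive 10- to 14-fold rise, at most about double the single-drug response.

Test this in a few animals before booking the series. The hazard is poorly documented, results differ among laboratories, and tolerance under your anesthetic needs checking. Anesthesia hides behavioral distress, so monitor breathing and pulse continuously after CXCL1. If either deteriorates, stop, apply your agreed humane endpoints, and reassess dose, route and spacing.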